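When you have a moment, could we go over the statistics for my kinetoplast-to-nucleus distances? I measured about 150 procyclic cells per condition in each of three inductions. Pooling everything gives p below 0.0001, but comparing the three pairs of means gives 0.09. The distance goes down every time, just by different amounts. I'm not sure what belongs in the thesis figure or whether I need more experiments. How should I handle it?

Report the analysis of the three inductions, because those are your independent replicates. Cells from one culture share its quirks, so pooling them greatly overstates your certainty. The 0.09 means that three experiments leave the effect uncertain, and it isn't evidence that nothing happens.

Check that you used a paired, two-tailed t test. If you'd expect a proportional change, analysing the logged means is reasonable, but choose on biological grounds and don't shop for a smaller p.

For the figure, make a SuperPlot, with individual cells as faint dots coloured by induction, the six means on top and a line joining each pair. Give the mean difference, its 95% confidence interval and the exact p, stating that n is three. You can fairly write that the distance fell in all three inductions, by varying amounts.

If this is a supporting observation, that's enough. If the chapter rests on it, use your paired differences in a power calculation, which will probably suggest about six inductions in total. Fix the number beforehand, report that you added experiments, and measure just 50 to 100 cells each, since extra cells add little.

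Before growing anything, compare 1K1N cells alone, as a shift in cell cycle stages can change the average distance by itself.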